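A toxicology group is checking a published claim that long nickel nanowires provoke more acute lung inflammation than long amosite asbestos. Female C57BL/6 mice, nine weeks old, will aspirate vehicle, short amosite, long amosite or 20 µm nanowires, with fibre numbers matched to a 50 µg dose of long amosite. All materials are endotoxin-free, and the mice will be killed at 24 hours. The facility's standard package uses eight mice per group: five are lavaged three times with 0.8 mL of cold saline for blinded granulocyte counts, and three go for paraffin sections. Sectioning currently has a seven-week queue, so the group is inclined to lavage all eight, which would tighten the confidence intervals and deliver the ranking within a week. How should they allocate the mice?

Lavaging all eight has a real benefit: for the same scatter, the confidence interval on each group mean would be about a third narrower. Before we take that gain, we need to know whether the count means the same thing for each material. Endotoxin could mimic a fibre response, but it has been excluded. The vehicle group covers the aspiration itself, blinding covers counting bias, and 24 hours suits an acute granulocyte response. Matching by number leaves the masses unequal, but that is a reasonable basis for comparing fibres.

The harder issue is that lavage counts only the cells that saline can reach and wash out. Granulocytes in the interstitium, around vessels, or packed into aggregates on fibres mostly stay behind. Long fibres tend to lodge in small airways and at their branch points, where an intense reaction can trap cells or block access to the airspaces beyond. A low count could therefore mean either mild inflammation or severe inflammation that washes out poorly.

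If that loss were equal across groups, we could still trust the ranking. But amosite and nickel wires differ in density, surface chemistry and clumping, so we cannot assume that they deposit alike or hold cells equally. We do not know that recovery will differ, but if it does, it could produce the very ranking we are checking. More lavaged mice would only measure that bias more precisely, and short amosite cannot expose a problem peculiar to long fibres.

Could we lavage all eight and section them afterwards? Three washes would remove or displace the airspace exudate and loose aggregates, weakening the comparison we need. Three untouched lungs per group will not give a fine statistical ranking, but they can reveal a gross mismatch between tissue and lavage. The queue costs only time, since fixed and embedded tissue keeps.

I am fairly confident that we should keep five mice for lavage and three for sections in every group. We can have the counts within a week, but should treat the ranking as provisional until the sections have been read blind for inflammation retained in the tissue.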